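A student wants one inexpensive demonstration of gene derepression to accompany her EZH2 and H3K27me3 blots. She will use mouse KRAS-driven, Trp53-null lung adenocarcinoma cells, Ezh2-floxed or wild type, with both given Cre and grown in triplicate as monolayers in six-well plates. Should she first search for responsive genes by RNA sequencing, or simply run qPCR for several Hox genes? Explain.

Side effects of Cre are accounted for, since both genotypes receive it.

The remaining issue is her reliance on textbook targets, which can mislead when cells are grown differently from those in which the targets were defined. In tumoroids and tumors of this model, Hox genes stay silent without Ezh2, probably because some H3K27me3 persists at their promoters, and lineage genes such as Foxp2 rise instead.

Her cells, however, are monolayers, the very condition in which deletion raises Hox expression in this cancer model. A search for other targets would add cost without serving her aim. She should run the Hox qPCR, normalise to stable reference genes, and expect higher expression in the null cells.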